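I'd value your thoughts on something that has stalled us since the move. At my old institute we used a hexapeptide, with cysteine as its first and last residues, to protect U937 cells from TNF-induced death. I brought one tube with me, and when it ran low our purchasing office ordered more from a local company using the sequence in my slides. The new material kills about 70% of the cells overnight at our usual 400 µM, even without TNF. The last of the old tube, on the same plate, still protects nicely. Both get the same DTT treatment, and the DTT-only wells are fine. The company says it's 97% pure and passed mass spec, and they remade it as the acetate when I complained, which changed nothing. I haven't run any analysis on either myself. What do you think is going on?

My best bet is that the two tubes contain different molecules. Your original was probably acetylated at the N-terminus and amidated at the C-terminus, details that often get left off slides. Given only the sequence, a company supplies free ends, and its purity and mass checks will pass.

That matters because an uncapped N-terminal cysteine binds trace metals and oxidises readily in medium, which at 400 µM could generate enough peroxide to kill U937 cells. Leftover DTT can feed that cycle while being harmless alone. Less likely, the original had another unrecorded feature, such as D-residues, or both new batches carry a contaminant. The acetate remake largely clears TFA.

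Ask your old institute for the order record or certificate, and compare it with the new one. Save the remaining old material, and submit a few micrograms of each, reduced, for LC-MS. An old peptide heavier by 41 Da indicates both caps, while 42 Da heavier indicates acetylation alone and 1 Da lighter amidation alone. D-residues won't change the mass, so the paperwork matters.

Meanwhile, test the new material at 50, 100, 200 and 400 µM, with and without catalase at about 500 U/mL. Rescue would implicate peroxide, although I wouldn't use catalase as a workaround because it may alter the TNF response too.

If the ends differ, reorder with the modifications written out, at 95% purity or better, as the acetate, with net peptide content reported. Compare it with the last of the old tube, with and without TNF. If the molecules match, check both stock concentrations by amino acid analysis, since your old 400 µM may have been considerably less. If those agree too, order from the original supplier.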